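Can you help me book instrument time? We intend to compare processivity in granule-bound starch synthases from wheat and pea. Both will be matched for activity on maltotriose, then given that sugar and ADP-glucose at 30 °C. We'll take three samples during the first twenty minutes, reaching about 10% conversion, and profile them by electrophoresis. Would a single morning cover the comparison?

Unequal enzyme activity is what most people would query, and your matching deals with it. The schedule, though, also decides which substrates the enzymes ever meet. When a product must grow before a behavior can emerge, a short observation captures only the stage before it. Your chains will mostly gain one glucose, so both enzymes could look identically distributive while differing greatly on longer chains.

I suspect this because barley's enzyme looks distributive up to six units, accumulates seven-unit chains, and appears processive from eight, where activity is nearly tripled. The reason is unknown, and yours could switch elsewhere or not at all.

Book a rate survey across chain lengths first, followed by a full day of reactions and time to read them. For each enzyme, run maltotriose beside an acceptor at or above any jump, trying eight to ten units. Don't compromise on seven alone, where faster products could imitate processivity. Using 5 mM acceptor, 7.5 mM donor and 1 mg/mL enzyme, barley timings suggest six hours for the short acceptor and one for the long. Compare each enzyme with a distributive model built from its own rates before comparing the species.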